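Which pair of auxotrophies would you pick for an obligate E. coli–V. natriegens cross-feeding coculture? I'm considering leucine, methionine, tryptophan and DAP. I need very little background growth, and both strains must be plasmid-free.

I'd pick leucine and methionine, using V. natriegens ΔleuB and E. coli ΔmetB in a prototrophic background such as MG1655. Both should be tight as complete, markerless deletions, and cells need enough leucine that traces won't carry your faster partner far. Avoid deleting metE alone, because MetH bypasses it when B12 is available.

The likeliest difficulty is too little exchange. Try the simple deletions first, and if the pair stalls, add each amino acid separately to see which is limiting. A chromosomal feedback-resistant leuA allele in E. coli should raise the leucine supply, while deleting metJ in V. natriegens is the first step for methionine, followed by feedback-resistant metA.

Tryptophan is my fallback if methionine release stays poor. An E. coli ΔtrpE strain can use either tryptophan or indole and needs very little, although that also makes carryover more visible. I'd choose DAP only if you want the unfed partner to die, since the resulting lysis releases nutrients and muddies the exchange. In that case, make E. coli the DAP auxotroph. Added DAP doesn't seem to rescue V. natriegens, possibly because of poor uptake, so you may be unable to build that strain plasmid-free.

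Start in M9 with 0.2% glucose and an extra 10 to 15 g/L NaCl, shaking at 30 to 37 °C, and confirm that each strain grows there when supplemented. Preculture in that medium with about 100 mg/L of the required amino acid, wash three times in saline medium to protect the Vibrio, and starve for two hours. Inoculate at a total OD600 of 0.02 to 0.05, trying ratios of 1:1, 1:10 and 10:1, and allow three or four days.

Run unsupplemented monocultures alongside, and trust the pairing once it survives three 1:100 transfers while those controls dilute out. For counts, use LB without salt for E. coli and salted minimal sucrose agar with leucine for V. natriegens, checking selectivity with the pure strains. Plate samples promptly, as V. natriegens loses viability in the fridge.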